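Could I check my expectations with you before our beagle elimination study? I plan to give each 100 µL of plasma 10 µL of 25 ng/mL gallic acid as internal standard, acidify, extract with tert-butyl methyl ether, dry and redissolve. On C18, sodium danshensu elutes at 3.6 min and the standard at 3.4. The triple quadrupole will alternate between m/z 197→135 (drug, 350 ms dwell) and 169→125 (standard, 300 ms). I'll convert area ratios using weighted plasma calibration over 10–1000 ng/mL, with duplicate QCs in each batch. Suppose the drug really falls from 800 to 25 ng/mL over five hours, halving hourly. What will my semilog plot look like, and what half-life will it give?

Internal standard calibration works most simply with a stable synthetic compound that is absent from plasma. Gallic acid is a dietary phenolic, and the spike equals only 2.5 ng/mL of plasma, so background from feed could matter. However, a constant background would rescale a dog's concentrations without changing the slope. The drug falls 32-fold, so even a 10% error in half-life requires the standard's signal to drift by roughly 40% across the series. That is unlikely in fasted dogs, and unspiked predose plasma would reveal any appreciable background.

The method also assumes reproducible recovery, whereas both compounds are polar, oxidisable phenols. Acidification aids extraction and slows oxidation, and plasma calibrators share the processing losses. With prompt, cold handling, there is little reason for those losses to track sampling time.

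Close elution raises the possibility of cross-talk, since 800 ng/mL of drug is a 320-fold excess over the standard. However, both precursor and product masses differ. Lingering m/z 135 fragments would not pass a filter set to 125, and danshensu mainly loses water and carbon dioxide, making an in-source m/z 169 ion unlikely. The 0.2 min separation adds protection, and a top calibrator without standard would confirm this. The 0.65 s cycle gives roughly 15 points across a 10 s peak, which is adequate.

The semilog plot should be a straight line through about 800, 400, 200, 100, 50 and 25 ng/mL, all within the calibrated range. Its slope will be about −0.693 per hour in natural logarithms (−0.301 in base ten), giving a half-life of about one hour.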